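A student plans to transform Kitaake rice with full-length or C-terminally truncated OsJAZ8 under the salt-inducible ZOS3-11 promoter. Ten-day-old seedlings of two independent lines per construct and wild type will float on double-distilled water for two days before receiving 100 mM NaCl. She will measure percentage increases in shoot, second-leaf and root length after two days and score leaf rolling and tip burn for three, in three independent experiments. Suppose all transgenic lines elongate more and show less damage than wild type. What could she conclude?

The main alternative I would consider is that the transgenic seedlings simply grow differently without salt. JAZ proteins repress jasmonate signalling, which restrains growth, so leaky expression could favour elongation. However, percentage increases largely account for starting size, and an inducible promoter should limit expression before treatment. A basal growth advantage could contribute, but to explain everything it would also have to reduce leaf rolling and tip burn, which faster elongation does not readily do. Insertion or tissue-culture effects are also unlikely to give the same benefit in four independent lines.

Two days on distilled water leaves the seedlings short of external nutrients and calcium, which can sharpen sodium injury. Wild type gets the same treatment, though, and seedlings this young still have some seed reserves. This affects the severity of the test without undermining the comparison.

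She could reasonably conclude that both OsJAZ8 constructs improve the short-term tolerance of Kitaake seedlings to 100 mM NaCl under these conditions, consistent with a benefit from damping jasmonate signalling during stress. The truncated protein's C-terminus would not be required for that benefit, but she could call either construct superior only if a direct comparison supported it. Parallel seedlings kept on water would show how much of the elongation advantage is specific to salt, and measuring transgene and jasmonate-responsive transcripts would test the mechanism. The result would not yet distinguish osmotic from sodium tolerance, or establish better survival or yield in saline soil.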